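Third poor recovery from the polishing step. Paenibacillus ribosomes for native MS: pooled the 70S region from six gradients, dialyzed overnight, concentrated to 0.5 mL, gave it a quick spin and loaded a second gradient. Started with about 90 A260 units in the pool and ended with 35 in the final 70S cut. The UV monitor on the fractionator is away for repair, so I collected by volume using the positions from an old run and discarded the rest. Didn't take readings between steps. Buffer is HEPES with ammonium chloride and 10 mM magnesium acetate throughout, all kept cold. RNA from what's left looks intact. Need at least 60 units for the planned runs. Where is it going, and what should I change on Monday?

My best bet is that it went out with the discarded fractions. Old positions are unreliable for a differently loaded gradient, although without intermediate readings I can't yet prove which step lost it.

The likeliest cause is a shifted or broadened peak, since I put six gradients' worth onto one. Next, 100S dimers may have formed in the pool and run below my cut. Bacillus relatives make long-form hibernation promoting factor (HPF), itself a dimer, so a 70S carrying it can probably capture a second ribosome after fractionation, even in preps from exponential cells. Third is loss on the concentrator or in the quick spin pellet. Dissociation is less likely at 10 mM magnesium unless the salt is high, and intact RNA argues against degradation.

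On Monday I'll do the following:

1. I'll measure A260 and volume after pooling, dialysis, concentration and the spin, using matched blanks. I'll also read the filtrate and resuspended pellet, and discard nothing.

2. I'll concentrate only to about 1.5 mL, mixing between short spins, and rinse the membrane into the sample. A test drop should float on the top gradient solution, since leftover sucrose can make the load sink.

3. I'll split the load over three gradients, about 30 units each.

4. I'll collect each entire gradient as 25 to 30 fractions, resuspend any pellet, and read everything on a NanoDrop or UV plate reader before pooling.

A drop before loading means handling loss, so I'd concentrate less or change membrane. One displaced or broad peak means I just need to move the cut. A separate faster peak means dimers, which a narrower first cut may not prevent. I'd test aliquots with more ammonium chloride or 5 to 7 mM magnesium, and if they persist, check that peak for HPF by MS, then harvest earlier and salt wash to reduce it. Peaks at 30S and 50S would call for 15 mM magnesium or less salt.

Getting 60 from 90 requires 67% recovery, which is optimistic with the ammonium acetate exchange still to come, so I'll aim to start with 130 to 150 units. I'll also try spraying a buffer-exchanged aliquot of the first pool. If that spectrum is clean, I can skip polishing altogether.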